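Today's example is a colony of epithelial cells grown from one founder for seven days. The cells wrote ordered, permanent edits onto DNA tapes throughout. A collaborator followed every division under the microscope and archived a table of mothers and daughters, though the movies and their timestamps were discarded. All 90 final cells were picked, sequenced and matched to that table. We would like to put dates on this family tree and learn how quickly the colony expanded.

The natural move is to hold the tree still and let an editing model estimate its branch lengths. You may remember that this can badly exaggerate growth when the tree comes from a clustering method such as UPGMA. The likely culprit is a cell placed among the wrong relatives, which makes their common ancestor seem barely edited and therefore very early.

So ask where our tree came from. Somebody watched the cells divide. There are no clustering errors to lock in, and searching other topologies would throw away good information. We go ahead with the natural move.

First, turn the table into a rooted tree, pruning any lineages that died, and attach each cell's tapes to its tip.

Second, load the tree and tapes into SciPhy in BEAST 2. Switch off the moves that rearrange branches, and keep those that change node times.

Third, give every tape its own editing rate, and let some insertions be more probable than others. Pin the origin at seven days so that the answers come out in real time.

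Fourth, use a birth-death-sampling model for the tree. With a small, filtered sample, you would estimate the sampling fraction. We have the entire colony, so set it to one.

Fifth, run several chains, discard the burn-in, and make sure they settle on the same answer. Summarize each node's date with an interval. Subtract death rate from birth rate in every retained draw, and report that net rate, r, with its interval too.

Last, do the arithmetic that any growth estimate deserves. Is exp(7r) in the neighborhood of 90? That would put r near 0.64 per day. Is ln(2)/r, which would then be about 26 hours, reasonable for these cells? Knowing the pedigree does not guarantee that editing ran steadily, so a large mismatch should send you back to examine the model.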